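How much does a harsh treatment really erase? Soaking a rat eye in formalin firms its layers for dissection, and might be expected to leach out any drug awaiting measurement. Yet after a brief soak, pigmented eyes retain certain drugs well, although albino eyes lose more.

Similarly, alkali unzips DNA, so it seems incompatible with sequencing preparations that require double strands. Nevertheless, some cleaned alkaline extracts of tuberculosis cultures sequence well. Neither outcome is explained, but in each a plausible chemical objection would exclude a working method.

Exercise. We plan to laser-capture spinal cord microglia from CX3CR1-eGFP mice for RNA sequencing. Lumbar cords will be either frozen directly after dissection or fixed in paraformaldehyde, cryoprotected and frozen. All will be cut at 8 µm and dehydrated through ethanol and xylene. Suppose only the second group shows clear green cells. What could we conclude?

Solution. A signal is being declared too fragile on the evidence of one preparation. Such judgements tend to underrate what is recoverable. Here eGFP stands for the drug or DNA, and the solvents for the formalin or alkali. Concluding that fixation is essential would sacrifice RNA, and the groups also differ in cryoprotection.

In mouse brain, plain freezing gives weak fluorescence, but sucrose alone keeps bright cells identifiable through both solvents and allows RNA integrity numbers above 8. Cord may behave likewise. To find out, perfuse with 20 ml of PBS and 20 ml of 20% sucrose, immerse overnight in 30% sucrose, and freeze at −40 °C. Assess dried sections and their RNA, and consider fixation only if this pilot fails.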